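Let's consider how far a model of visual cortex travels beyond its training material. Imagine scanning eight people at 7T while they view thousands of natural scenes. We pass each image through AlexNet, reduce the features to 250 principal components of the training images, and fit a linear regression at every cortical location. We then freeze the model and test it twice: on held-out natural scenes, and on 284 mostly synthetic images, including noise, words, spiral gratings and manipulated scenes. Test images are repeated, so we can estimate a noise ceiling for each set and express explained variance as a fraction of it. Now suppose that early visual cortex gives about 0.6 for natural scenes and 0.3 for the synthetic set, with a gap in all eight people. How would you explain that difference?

The quantity to explain is a loss of 0.3 of the explainable variance, or half the model's performance. Measurement noise is one candidate. With 284 images, a correlation at one location has a sampling error of roughly 0.05, somewhat more given related stimuli. The scores correspond to noise-corrected correlations of about 0.77 and 0.55, a much larger separation. Ceiling normalization already allows for differing reliability, and the synthetic ceiling would need to be overestimated twofold to create the gap. Errors of roughly 10–20% would move the score by only 0.03–0.06.

A more interesting possibility is that the representation runs out of dimensions. Reducing many thousands of features to 250 natural-image components could discard distinctions among spirals, words and noise. To explain everything, the discarded directions would need to supply an extra 30% of explainable synthetic variance, beyond any benefit for scenes, with weights learnable from scenes alone. Yet early visual responses, pooled over many neurons per voxel, depend largely on contrast, position and coarse spatial frequency and orientation, all of which vary substantially in scenes. The discarded directions individually vary little during training, so their weights would be the hardest to estimate. Adding components could recover something, but is unlikely to double the score. Refitting with 1,000 components and regularization would measure that contribution.

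Meanwhile, thousands of training images give roughly ten or more examples per weight, enough to fit relationships that hold among scenes. Those relationships need not hold for gratings or noise, which separate normally correlated features and can drive cortical contrast saturation and normalization differently from the network.

The best explanation is therefore a real failure to generalize fully beyond the training distribution. The frozen model, including its compression step, is an approximation suited to natural scenes, and it captures only half as much explainable variance when image statistics change.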